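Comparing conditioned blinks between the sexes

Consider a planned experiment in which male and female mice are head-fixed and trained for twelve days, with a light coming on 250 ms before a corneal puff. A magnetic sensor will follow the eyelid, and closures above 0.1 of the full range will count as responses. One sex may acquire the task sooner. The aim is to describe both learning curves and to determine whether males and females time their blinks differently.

A quick comparison of mean latencies might announce a sex difference in timing where only the amount of learning differs. In this preparation, detected responses have no preferred onset or peak time early in training and are clearly timed by the end. Unsystematic observation suggests that some detections are random movements, and the slower sex may have proportionally more. Alternatively, its small responses may be immature learned blinks, whose real mistiming an adjustment could hide.

First plot amplitude against latency for each sex. Fit onset and peak latency with and without trial amplitude, checking the adjusted answer against large responses of matched size. Then apply the unaltered detector to stimulus-free periods, avoiding baselines chosen for stillness, and divide this rate by the cued rate to estimate the false share. If it is high, try a stricter threshold. The benefit is uncertain, so confirm that stimulus-free detections disappear and enough responses remain.

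Retain the unadjusted result when the fits agree or false detections are rare. When the slower sex has the larger false share and adjustment lessens the gap, give the adjusted result first and the unadjusted result with it.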